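When two mechanisms give the same reading, disabling one leaves a signal that is easily misassigned. A protein may, for example, bind DNA almost normally after an important methyl group is removed, probably because the complex adjusts and gains energy from other contacts. Repeating the affinity measurement makes the number more precise without exposing the substitution.

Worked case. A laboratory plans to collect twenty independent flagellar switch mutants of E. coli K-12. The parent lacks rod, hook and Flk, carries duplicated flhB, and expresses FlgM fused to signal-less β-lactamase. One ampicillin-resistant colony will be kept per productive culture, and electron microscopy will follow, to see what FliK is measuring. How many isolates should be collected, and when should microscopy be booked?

The masked flhB class corresponds to the missing methyl, and resistance to the undiminished binding. Any passage to the periplasm yields a colony, so twenty colonies will probably contain fewer than twenty switch mutants, and more replicates won't improve the proportion.

In Salmonella, about half can be secY (prl) mutants, exporting the unaltered fusion through Sec. The flagellar remainder can be partial fliQ, fliP or fliR mutants, whose faulty pores let FliK act with no measured structure for a microscope to find. The share is approximate, and may differ in E. coli.

Budget provisionally for at least forty independent isolates, plating about a billion cells per culture and allowing for empty plates. Delete fliP in the first batch, exclude isolates that stay resistant, and revise the total accordingly. Sequence the pore genes in the rest, and only then book microscopy for those still unexplained.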